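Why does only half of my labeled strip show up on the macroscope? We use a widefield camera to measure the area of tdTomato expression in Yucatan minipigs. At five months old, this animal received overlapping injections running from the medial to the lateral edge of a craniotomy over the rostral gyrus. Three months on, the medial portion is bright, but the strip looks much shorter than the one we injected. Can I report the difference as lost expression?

That figure could count hidden cortex as lost label. As these pigs grow, remodeling bone covers the lateral part of the original field and spares the medial part, whichever instrument you use. Match the vessels to your surgical map and follow them to the lateral rim. Remove bone there, resecure any covering disk, and check fluorescence before measuring area. Run future strips front to back in the opening's medial half, avoiding the sagittal sinus and its veins. The shift has never been pinned down in millimeters, so log rim distances at each surgery.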